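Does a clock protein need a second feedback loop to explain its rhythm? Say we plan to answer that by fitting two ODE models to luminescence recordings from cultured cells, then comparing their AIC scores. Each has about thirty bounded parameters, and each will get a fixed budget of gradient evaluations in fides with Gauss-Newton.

These recordings come from one noisy reporter of many hidden reactions, so parameters are loosely determined and searches often stall. Miss either model's best fit, and AIC can mislead you.

Choose the solver that steps within the gradient–Newton plane. In this setup, exact subproblem solving usually produces fewer successes per gradient evaluation. Labs' findings conflict, so check both on each model from identical starts, counting finishes within two negative log-likelihood units of that model's best. Keep the planar solver unless it's clearly less efficient, and calculate AIC from each best fit.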